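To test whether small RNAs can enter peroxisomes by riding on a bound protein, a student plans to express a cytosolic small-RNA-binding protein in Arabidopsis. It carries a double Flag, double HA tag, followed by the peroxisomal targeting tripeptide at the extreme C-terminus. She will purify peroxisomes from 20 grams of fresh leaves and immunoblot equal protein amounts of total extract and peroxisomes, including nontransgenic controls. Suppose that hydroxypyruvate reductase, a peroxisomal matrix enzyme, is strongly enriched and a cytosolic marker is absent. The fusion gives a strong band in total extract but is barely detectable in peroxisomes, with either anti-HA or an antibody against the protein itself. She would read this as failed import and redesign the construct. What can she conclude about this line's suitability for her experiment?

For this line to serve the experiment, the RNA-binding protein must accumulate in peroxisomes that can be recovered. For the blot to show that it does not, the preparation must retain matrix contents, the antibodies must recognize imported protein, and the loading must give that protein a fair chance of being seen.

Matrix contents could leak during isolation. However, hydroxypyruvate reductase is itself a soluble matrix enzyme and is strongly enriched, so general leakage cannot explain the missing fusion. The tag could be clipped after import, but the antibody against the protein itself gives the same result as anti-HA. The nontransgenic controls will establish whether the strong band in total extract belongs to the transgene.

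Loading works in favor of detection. The faint band therefore means that little fusion is present at harvest. However, requiring the protein to accumulate may be too strict, since her aim is only to learn whether it carries RNA across the membrane. The blot measures a standing amount, which depends on removal as well as entry. A fusion that was imported and then destroyed or exported would escape both antibodies, yet its RNA could remain inside. A stable native enzyme offers no control for that.

Logic goes no further than allowing this outcome. The knowledge that it occurs is empirical: fusions bearing a double Flag, double HA tag can be abundant in total extract, scarcely detectable in peroxisomes, and still effective at bringing in small RNAs. Examples are few, and the reason for the low protein level is unsettled.

She cannot conclude that import failed, and the line may serve her purpose as it stands. She should extract RNA from the purified organelles and assay a species the protein binds, using an otherwise identical line without the targeting tripeptide as the control. Provided both preparations recover similar amounts of the matrix marker, targeting-dependent RNA accumulation would justify continuing with this construct.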